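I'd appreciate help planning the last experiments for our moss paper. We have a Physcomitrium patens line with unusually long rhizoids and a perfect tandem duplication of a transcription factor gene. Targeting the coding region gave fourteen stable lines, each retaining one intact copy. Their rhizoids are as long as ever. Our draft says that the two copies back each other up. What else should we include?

That claim needs a knockout of each copy, and fourteen lines may supply only one kind. Recovery from identical repeats can be lopsided, sparing the very copy that drives the trait. Whether this happens in your moss is unknown, so check it first.

Amplify across every insertion from outside the duplication for the front copy, and from the repeat junction for the rear copy. If both mutants exist, compare their rhizoids. Otherwise, call only the disrupted copy dispensable, examine the other's upstream region with a reporter, and attempt position-specific targeting. The reporter alone cannot show that copy is required.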